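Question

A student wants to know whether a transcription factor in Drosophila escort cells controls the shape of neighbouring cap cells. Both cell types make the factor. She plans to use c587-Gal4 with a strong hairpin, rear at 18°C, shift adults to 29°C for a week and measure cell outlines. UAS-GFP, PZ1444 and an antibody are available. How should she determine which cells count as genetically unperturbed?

Model answer

Her inference depends on a negative, and a negative is weak whenever the signal needs something that the underlying activity does not. Antibody staining of the copper pump ATP7A illustrates this: the protein must gather in one compartment to be seen, so cells with plenty of scattered pump appear empty.

Using GFP would similarly require enough Gal4 activity for fluorescence, while silencing probably takes less. Too many cells would count as unperturbed, and a defect arising within cap cells could be mistaken for a message from escort cells.

She should expect c587 to deplete cap cells as well as escort and early follicle cells, despite their lack of GFP and the 18°C rearing. She should stain for the factor on her exact schedule, identify cap cells by PZ1444, position and shape, and compare their background-subtracted intensity with that of control cap cells. If it is reduced, she needs a driver shown by staining to spare them.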